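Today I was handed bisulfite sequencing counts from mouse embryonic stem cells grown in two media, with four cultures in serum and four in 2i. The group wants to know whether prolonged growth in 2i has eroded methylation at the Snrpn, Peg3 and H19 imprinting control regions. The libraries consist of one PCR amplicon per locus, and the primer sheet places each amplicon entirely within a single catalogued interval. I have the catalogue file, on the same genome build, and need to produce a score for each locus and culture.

My first thought is whether filtering by catalogue coordinates could throw away useful CpGs. That happens with data such as reduced representation bisulfite sequencing, where a covered patch may lie between two annotated intervals or just past an approximate edge. In that setting I would inspect gaps and flanks, then merge or extend wherever half-methylation in controls and severe loss in affected cells continued.

Here, though, each amplicon is contained in one interval. Every CpG we measured survives the overlap, and moving a boundary could not add a single site. I will use the coordinates as supplied.

1. I will check bisulfite conversion and confirm that the reads map to their intended amplicons, excluding bases contributed by primers.

2. I will keep the CpGs within each interval that have at least 20 reads in all eight cultures, so that every score rests on the same sites.

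3. For each site I will calculate 100 × methylated reads / total reads. The locus score will be the mean over all retained sites, whether or not they differ significantly between media.

4. I will check that the serum cultures lie near 50%, as expected with one methylated parental copy. A large departure could reflect PCR bias or an imprint already altered in the controls, and I would resolve that before interpreting the locus.

5. I will compare the media using cultures as the replicates, and report individual scores, CpG counts and the difference in percentage points with a confidence interval.

A consistent fall from about half-methylation will indicate erosion, while similar scores with a narrow confidence interval will support retention across the stretch assayed. If an amplicon has too few reads, that really is a coverage failure, and I will ask for it to be repeated. The ordinary interval average answers this question.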